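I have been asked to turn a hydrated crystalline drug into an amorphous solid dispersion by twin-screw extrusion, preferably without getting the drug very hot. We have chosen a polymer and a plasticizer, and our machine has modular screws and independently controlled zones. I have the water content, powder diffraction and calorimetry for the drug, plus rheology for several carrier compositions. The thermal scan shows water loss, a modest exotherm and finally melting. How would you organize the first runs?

The standard practice is to blend everything and feed it through increasingly hot zones, but that can waste a useful property of your drug. Some hydrates become disordered when their water leaves, making them easier to disperse. In a preblend, they can recrystallize before the polymer is fluid. You need to have the melt ready when dehydration happens.

1. Mark the dehydration range and the exotherm on a scan of the actual batch. A recrystallization exotherm suggests a disordered intermediate, and batches with similar diffraction patterns can differ in this respect. Expect no benefit if the hydrate converts directly to crystalline anhydrate.
2. Use rheology and torque to choose a plasticizer level giving roughly 1,000–10,000 Pa·s at the temperature where the drug will enter. Do not rely on released water to soften the mixture.
3. Feed only polymer and plasticizer at the throat, and melt them fully through two kneading blocks.
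4. Cool the drug port, remaining barrel and die to within the dehydration range but below recrystallization. Measure the arriving melt, as it can exceed the setpoint by 5–10 °C.
5. Add the drug from a second feeder at dry throughput × drug fraction / (1 − hydrate water fraction). Protect it from drying beforehand, because anhydrous crystals seed recrystallization.
6. Knead immediately after the port with a 90° block, then use long-pitch conveying elements. Without prompt mixing, even a small drug load can recrystallize. For an 18 mm machine, begin at 6 g/min and 200 rpm, with about one minute between port and die.
7. Process anhydrous drug identically and compare the products by polarized light microscopy, which finds crystals that diffraction and calorimetry overlook. Address any residue with earlier, stronger mixing or less drug before trying more heat.

Support comes from just one drug in one matrix, so that control matters. Start at around 10% loading or less, and assess residual water, dissolution and storage stability separately.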